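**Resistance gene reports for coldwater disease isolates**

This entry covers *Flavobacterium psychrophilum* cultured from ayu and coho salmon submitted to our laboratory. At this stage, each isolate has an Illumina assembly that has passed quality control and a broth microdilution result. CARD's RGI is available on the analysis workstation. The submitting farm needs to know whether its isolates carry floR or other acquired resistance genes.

1. Always add `--include_loose` to `rgi main`, because tight bitscore cutoffs can hide even a complete, roughly 99%-identical floR.
2. Keep homolog hits of any category with at least 80% identity, 80–120% of reference length and most of the reference aligned, because labels alone mislead. Review borderline hits, as these limits are unvalidated.
3. Check every assembly with ResFinder, including imperfect matches, because it scores differently. Accept intact genes both tools find, and align disputed ones.
4. Report negatives as "not detected" with versions and thresholds, because detection depends on both.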